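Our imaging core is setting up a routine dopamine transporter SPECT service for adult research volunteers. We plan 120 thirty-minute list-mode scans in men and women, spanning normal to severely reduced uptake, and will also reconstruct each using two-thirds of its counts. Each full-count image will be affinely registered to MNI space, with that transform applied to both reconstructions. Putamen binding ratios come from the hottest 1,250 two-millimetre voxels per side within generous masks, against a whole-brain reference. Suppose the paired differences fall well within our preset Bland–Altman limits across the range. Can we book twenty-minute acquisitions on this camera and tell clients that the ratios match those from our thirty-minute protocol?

We are measuring the mean of the brightest 10 mL in each mask, relative to average brain activity. Noise can brighten that selection just as binding can, and two-thirds of the counts gives about 22% more relative counting noise. We would expect any upward bias to be greatest where uptake is severely reduced. But we repeat the selection in each reconstruction and cover that range, so the paired differences test this directly.

Next we ask whether agreement could be built in. The reconstructions share counts, making them closer than two separate scans would be. That would matter for a claim about test–retest precision. Here we are asking what changes when the same person's scan is shortened, and a twenty-minute scan really does contain two-thirds of the counts that the longer one would have collected.

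The shared transform deserves more thought, because a future short scan must be registered without the full-count image. With tight anatomical regions, we could be hiding an important error. Here the hottest voxels follow the putamen wherever it sits within a generous mask, and the whole-brain mean barely responds to a small shift. A change in scale could alter the volume sampled, or a shift could admit some caudate, but an affine fit has only twelve parameters, constrained by the whole head even when striatal uptake is poor. A modest rise in noise should move it very little relative to SPECT resolution of about a centimetre.

Finally, subsampled counts could differ from a real short acquisition if the tracer distribution or the subject were changing. Assuming the usual ioflupane imaging window, binding is nearly stable over ten minutes, decay is negligible and a shorter scan should reduce motion. Shortening the time per view preserves the angular sampling.

We are left with little risk that the comparison conceals a meaningful difference. If the results fall as supposed, we can book twenty-minute acquisitions on this camera and tell clients that these putamen ratios match the thirty-minute protocol within our preset limits.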